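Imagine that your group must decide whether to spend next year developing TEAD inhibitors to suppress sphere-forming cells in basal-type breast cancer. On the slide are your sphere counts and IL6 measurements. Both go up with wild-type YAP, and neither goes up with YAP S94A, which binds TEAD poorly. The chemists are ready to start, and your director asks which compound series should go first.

Before choosing compounds, check the target. S94A also loosens YAP's association with serum response factor, and removing TEAD can increase the very responses this mutant loses. You could spend a year pushing the wrong way.

The evidence for that is narrow, so test your own cells. Cross vector and wild-type YAP with control shRNA or shRNA covering every expressed TEAD, and verify that CYR61 and ANKRD1 drop. Divide YAP's gain over vector after knockdown by its control gain. Near zero, with healthy cells, call the chemists. Around one or higher, reconsider the target.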